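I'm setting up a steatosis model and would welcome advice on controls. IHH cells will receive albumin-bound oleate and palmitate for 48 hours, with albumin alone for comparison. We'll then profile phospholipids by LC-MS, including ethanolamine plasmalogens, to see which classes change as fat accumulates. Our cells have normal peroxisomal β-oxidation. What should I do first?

First measure plasmalogens in unloaded cells against control fibroblasts. IHH cells can β-oxidize normally yet lack the import receptor PEX7, leaving plasmalogens depleted before any fat is added. Whether that goes beyond one IHH-A5 stock remains open.

Also stain IHH and HepG2 cells for thiolase and catalase. Cytosolic thiolase with punctate catalase reveals the import defect. Don't substitute HepG2 unmeasured, because its plasmalogens can be nearly absent too.

If staining and plasmalogens are both normal, start loading. Otherwise, move the ether lipid question to control fibroblasts, acknowledging that they aren't hepatocytes.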